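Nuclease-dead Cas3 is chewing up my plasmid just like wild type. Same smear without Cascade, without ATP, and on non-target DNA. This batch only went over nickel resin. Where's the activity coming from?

It's almost certainly a contaminating E. coli nuclease that came through the nickel step. Cas3 degradation of double-stranded plasmid should need Cascade, a matching target, ATP and an intact HD site, and yours needs none of them. Endonuclease I is a good suspect if you expressed in an endA-positive strain such as BL21(DE3). Your wild-type prep may well contain it too.

First rule out the other possibility, which is nuclease in a reaction component or the plasmid itself. Incubate plasmid in complete reaction buffer without protein, alongside a Cas3 dilution series and a Cas3 reaction with EDTA in excess over the metals. If the no-protein lane smears, replace the buffers and BSA and re-prep the plasmid from an endA strain such as DH5α. If smearing tracks the amount of protein and EDTA stops it, the nuclease is in the prep.

To clean it up, rebind to nickel and wash with about 20 column volumes containing 1 M NaCl and 20 to 30 mM imidazole, which helps strip nucleic acids and the proteins riding on them. Follow with heparin or ion exchange, then size exclusion, discarding the void peak. Keep everything cold, with 5 to 10% glycerol and a reducing agent, as Cas3 tends to aggregate. If you added DNase I or Benzonase at lysis, that becomes the prime suspect, so leave it out and sonicate instead.

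Before pooling, assay individual fractions on non-target plasmid without Cascade or ATP, and keep those with plenty of Cas3 and no smear. Use double-stranded DNA for this, because wild-type Cas3 can cut single-stranded DNA on its own. If the activity persists, add a second affinity step such as Strep or MBP, or express in an endA-deficient host.

Purify both proteins identically on separate resin. They're ready when wild type degrades only the target, with Cascade and ATP present, and the mutant leaves it intact.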